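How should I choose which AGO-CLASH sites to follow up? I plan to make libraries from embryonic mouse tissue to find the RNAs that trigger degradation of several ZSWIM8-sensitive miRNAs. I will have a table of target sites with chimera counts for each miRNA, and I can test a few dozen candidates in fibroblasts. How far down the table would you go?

Don't set a count cutoff. Among conserved, well-paired sites from embryonic mouse tissue, counts are a poor guide to which ones trigger degradation in fibroblasts, and real triggers can sit far down your table.

First, enrich the libraries with biotinylated probes against your miRNAs. Keep UTR or noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Calculate minimum free energy against the miRNA's 3′ region alone, and take the three most negative expressed candidates per miRNA.

Screen by CRISPR interference, expecting mostly failures. Two guides must each raise the miRNA but not its passenger strand. Confirm by deleting the site, which should raise the miRNA and reduce its response to ZSWIM8 loss.

Energy ranking is workable, though it hasn't been shown to beat alternatives, and labs get different results with counts. See where known triggers fall in your table. If counts recover them, use counts alongside pairing, but keep the rare, well-paired sites on your list.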